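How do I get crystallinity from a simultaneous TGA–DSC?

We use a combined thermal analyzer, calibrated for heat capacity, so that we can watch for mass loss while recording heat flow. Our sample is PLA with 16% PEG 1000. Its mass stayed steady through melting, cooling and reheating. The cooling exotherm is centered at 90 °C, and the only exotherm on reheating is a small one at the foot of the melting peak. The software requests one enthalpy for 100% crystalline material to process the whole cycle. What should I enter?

Best answer: Export the curves, because one entry cannot describe this cycle. Whatever instrument measures the heat, its conversion to crystallinity depends on temperature and on the form growing in each segment.

Your trace invites the α′ value, about 79 J/g at 90 °C. With this much PEG, though, cooling probably produces α, worth about 103 J/g. Picking the smaller number overstates crystallinity by around 30% in relative terms. The small exotherm does not justify it, since a little α′ can build up invisibly during the heating segment and then convert.

For each segment, integrate specific heat in excess of the liquid baseline, starting from the melt. Normalize to actual PLA mass to get H(T). Your balance will not reveal PEG that exuded before loading.

Calculate Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = Δhα − 24.8, in J/g with T in °C. Cooled crystallinity, Xα, is the highest H/Δhα on cooling. Total crystallinity on heating is Xα + (H − XαΔhα)/Δhα′ before conversion and H/Δhα afterward.

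These assignments rest on limited structural evidence, so label them provisional until you have a diffraction pattern of the cooled material.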